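A cross-species blocking assay is meant to reveal whether an antibody against a human protein also stops its animal counterpart. With the cell-death protein BAK, pre-incubation on ice can wrongly say no. The antibody attaches slowly to mouse BAK, possibly hindered by a loop, and works once given time in the warm.

Computer models can deliver an equally unfair verdict. Reduce the charges on magnesium and calcium by one conventional factor, and calcium seems the poorer binder, probably because too much of its charge has been removed. Each procedure was a better fit for one competitor from the outset.

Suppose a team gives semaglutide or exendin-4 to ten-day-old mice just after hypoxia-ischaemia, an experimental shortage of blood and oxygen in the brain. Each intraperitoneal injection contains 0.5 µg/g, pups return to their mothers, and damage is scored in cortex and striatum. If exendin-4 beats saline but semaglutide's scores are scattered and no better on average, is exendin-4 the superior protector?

The comparison covers just one setting, and rankings can shift when each candidate gets conditions that suit it. The dose stands where the ice and the charge factor stood, so semaglutide's poor showing may say little about its potential.

Pharmacology supplies the specific suspicion. In injured pups, semaglutide at this dose can quickly cause hypoglycaemia that persists for at least a day, and can kill, while exendin-4 spares blood sugar. This probably conceals protection, although the evidence is limited and the cause unproven.

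Before declaring a winner or blaming noise, the team should compare deaths and measure glucose in injured pups before injection and at 30 minutes, 2 hours and 24 hours. A fall calls for retesting semaglutide once at 0.25 µg/g with oral glucose, initially 2 mg/g, against saline with the same supplement.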